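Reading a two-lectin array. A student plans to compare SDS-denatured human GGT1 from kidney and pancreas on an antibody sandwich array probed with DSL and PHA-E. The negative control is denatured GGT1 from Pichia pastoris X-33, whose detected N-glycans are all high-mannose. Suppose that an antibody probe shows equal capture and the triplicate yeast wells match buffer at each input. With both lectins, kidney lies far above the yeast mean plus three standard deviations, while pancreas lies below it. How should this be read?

The probes here are DSL and PHA-E. Although their ligands contain galactose, neither binds this yeast form of GGT1 on arrays or blots, so it is a valid negative control for both.

Trouble with this material arises with ECL, GSL-1 and EEL. Those nominally galactose-specific lectins can bind it despite its high-mannose profile, pushing a cutoff upward and concealing real positives. Findings differ between laboratories, which is why a control is checked with each lectin in the assay at hand. The student's wells already supply that check, because the control stays at background, capture is equal, and both lectins plainly bind the kidney protein.

The ordinary calculation therefore applies. For each lectin, add three standard deviations to the mean of the yeast replicates, and compare the tissues with that value at matching input. No substitute control or enzyme digestion is needed, and the routine check need only be repeated with a new lectin lot.

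Score kidney GGT1 as positive with both lectins, and report no detectable binding for pancreatic GGT1 at these inputs.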